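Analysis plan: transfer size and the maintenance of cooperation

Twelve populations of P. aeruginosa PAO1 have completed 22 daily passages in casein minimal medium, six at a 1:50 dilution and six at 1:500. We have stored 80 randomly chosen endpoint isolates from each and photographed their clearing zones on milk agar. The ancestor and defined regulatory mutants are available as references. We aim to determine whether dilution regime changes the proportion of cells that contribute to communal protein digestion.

Milk clearing chiefly reflects LasB, whereas growth on casein additionally requires the secreted aminopeptidase PaAP. Because PaAP depends on RpoS, rpoS mutants can exploit producers while retaining normal halos. They may constitute up to roughly a quarter of a population, enough to create or conceal a treatment effect.

**Screening.** All isolates will be freshly replicated onto three agars at 37°C, with wild-type, lasR and rpoS references:

- Quarter-strength LB with 4% skim milk will be read at 18 hours.
- M9 with 0.1% adenosine as sole carbon source will be read at 48 hours.
- Ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as sole nitrogen source will be read at 24 hours. Failure here flags RpoS loss.

**Classification.** Marginal growth will be scored negative, and unlisted patterns will be repeated.

| Milk | Adenosine | NAG | Provisional class |
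|---|---|---|---|
| + | Either | − | rpoS-type cheater |
| − | − | + | lasR-type cheater |
| − | − | − | Doubly deficient cheater |
| + | − | + | Intermediate |
| + | + | + | Cooperator |

**Validation.** The NAG test has a narrow evidence base and no known mechanism, so checks will cover every class, cooperators included. Ambiguous isolates and some positives will be grown in liquid NAG for 18 hours from OD600 0.05, with about 1.3 expected for wild type and under 0.1 for nulls. We will sequence rpoS, lasR and psdR in a subset.

Marked representatives will grow on casein for 24 hours, alone and at 1:99 with a cooperator matched for psdR, since psdR mutations independently improve peptide uptake. With m = ln(final CFU/initial CFU)/time, cheating requires poor solitary growth and m(isolate)/m(cooperator) above 1 in mixture.

**Comparison.** We will report cooperators, intermediates and the summed cheater classes for each population, then compare regimes using populations as replicates.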